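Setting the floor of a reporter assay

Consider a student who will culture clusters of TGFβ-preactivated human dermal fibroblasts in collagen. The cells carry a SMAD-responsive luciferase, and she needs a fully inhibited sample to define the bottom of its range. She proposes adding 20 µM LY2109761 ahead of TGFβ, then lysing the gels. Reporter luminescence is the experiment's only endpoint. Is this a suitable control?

The control is suitable. This concentration causes trouble when the endpoint is matrix remodeling, which the drug suppresses in these clusters at 2 µM but provokes through MEK–ERK at 20 µM, even without added TGFβ. Remodeling experiments therefore call for a dose series and inhibitor-only wells.

The student, however, needs only to silence a SMAD reporter, and at 20 µM SMAD signaling stays off while the cells remain viable. She should match DMSO across samples at no more than 0.2% and use 20 µM as proposed.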